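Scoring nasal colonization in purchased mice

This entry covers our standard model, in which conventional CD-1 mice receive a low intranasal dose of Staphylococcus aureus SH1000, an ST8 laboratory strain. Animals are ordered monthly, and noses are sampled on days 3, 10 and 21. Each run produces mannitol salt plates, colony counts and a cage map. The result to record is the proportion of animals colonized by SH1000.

The usual practice is to accept any S. aureus colony with the right MLST, but supplier mice can already carry ST8 strains. These may exclude SH1000, making a failed run look fully colonized. Their prevalence is unknown, and the following steps are reasoned precautions without formal validation.

1. Culture nasal swabs and feces from every shipment before dosing, and freeze the isolates. Last month's result does not cover new animals.
2. Remove carrier cages from the main experiment, because cagemates share bacteria.
3. House sham-inoculated mice from the same shipment separately. Positive shams warn of missed carriage or contamination.
4. Sequence spa from 14 random colonies per mouse, the stock, and any residents. This is the essential step, because spa can distinguish strains within ST8. Fourteen picks find a 20% minority about 95% of the time.
5. Confirm matches by whole-genome comparison if residents share the spa type or screening was skipped, since spa alone cannot then establish origin.
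6. Score only mice with confirmed SH1000 as colonized, so that residents do not inflate the result.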